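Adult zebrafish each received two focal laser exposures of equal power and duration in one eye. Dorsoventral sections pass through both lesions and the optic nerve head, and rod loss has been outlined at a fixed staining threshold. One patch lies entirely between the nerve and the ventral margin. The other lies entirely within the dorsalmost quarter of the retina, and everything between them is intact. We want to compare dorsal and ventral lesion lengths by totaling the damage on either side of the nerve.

A section turns the retinal cup into an arc, running from 0 at the ventral margin to L at the dorsal margin. Each patch of lost rods becomes an interval from a to b. A divider at position d therefore assigns max(0, min(b, d) − a) to the ventral side and max(0, b − max(a, d)) to the dorsal side.

True halves require d = L/2, whereas the zebrafish nerve sits at a smaller value, n. Subtracting one assignment from the other shows that the error equals the damaged length between n and L/2. After diffuse bright light, a central band can occupy that interval, and splitting at the nerve can reverse the rod comparison.

Here, the first patch ends before n, and the second starts at or beyond 3L/4. The interval from n to L/2 contains no damage, so the error is zero.

The planned measurement is therefore correct. Take b − a for the patch on each side of the nerve, report both lengths in micrometers, and compare them within each fish.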